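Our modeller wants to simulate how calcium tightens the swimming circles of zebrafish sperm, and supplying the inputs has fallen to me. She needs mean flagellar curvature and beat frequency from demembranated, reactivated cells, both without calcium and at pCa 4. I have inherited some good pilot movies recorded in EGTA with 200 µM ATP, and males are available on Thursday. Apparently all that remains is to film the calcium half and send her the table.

Those pilots cannot tell me whether anything will beat at pCa 4. Extra ATP buys speed at the cost of reactivated cells, and calcium raises that cost so much that 150–200 µM can leave none. I could end up giving her a model in which calcium simply switches swimming off.

Thursday therefore starts with 50, 100, 150 and 200 µM ATP, each in 0.1 mM CaCl₂ and in 0.1 mM EGTA. Every tube gets 50 µM ADP to reduce the scatter in frequency. I will count beating cells separately from timing them, and keep whichever level gives the most steady beaters in calcium. I expect about 50 µM, though the cutoff rests on little evidence and may differ in our buffer. If the level changes, I must refilm the EGTA half to match.

For curvature, I will trace five or more frames across a cycle, fit pooled tangent angles against arc length as θ(s) = κs + b, and send her |κ| with the fraction beating. She also needs a warning that these frequencies are far below those of intact sperm.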